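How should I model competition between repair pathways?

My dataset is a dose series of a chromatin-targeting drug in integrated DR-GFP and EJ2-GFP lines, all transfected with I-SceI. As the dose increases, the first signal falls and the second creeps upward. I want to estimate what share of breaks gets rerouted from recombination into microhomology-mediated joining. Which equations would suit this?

First establish that anything is being rerouted. Your drug might generate GFP without I-SceI, even while suppressing both pathways, and a model would mistake that for competition. The artifact is sparsely documented but easy to test.

Repeat the series, including vehicle, in both lines with identical timing and no nuclease. Flat backgrounds let you proceed. If they rise appreciably against your induced signal, don't fit subtracted values, because additivity is unproven. Obtain new measurements from pre-cut, non-replicating reporters, normalized to intact versions at each dose, and treat them as indirect evidence about chromosomal breaks.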